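Flipping one stereocenter can stop a protein-destroying drug from recruiting one of its two helper enzymes, yet leave it just as potent. The altered drug probably accumulates better in cells and works through the other enzyme, so the lost helper seems idle.

Similarly, two proteases clip the cell-surface protein annexin A2 into fragments of nearly equal size. Inhibit either, and a blot still shows clipped protein, as though that protease hardly mattered. In both cases, a surviving process appears to conceal the loss of its partner.

Users of our behavior core face a related choice.

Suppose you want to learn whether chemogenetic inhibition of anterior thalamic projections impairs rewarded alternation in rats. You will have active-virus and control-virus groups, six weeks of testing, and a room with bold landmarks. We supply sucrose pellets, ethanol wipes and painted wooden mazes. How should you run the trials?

A correct choice doesn't reveal which information guided it, so one source can cover for another. Landmarks and marks on the arms are your two enzymes. Wiping only reduces odor, and inhibited rats can probably use paint and texture to score normally, hiding a real deficit.

We recommend booking the rotatable cross maze, blocked into a T, for both stationary and rotated testing. Allow about twelve standard training sessions and at least four drug-free rotated ones. Between sample and choice, rotate 90° or 180°, varying angle and direction unpredictably. Always release from the arm facing south, and bait the room location opposite the sample.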